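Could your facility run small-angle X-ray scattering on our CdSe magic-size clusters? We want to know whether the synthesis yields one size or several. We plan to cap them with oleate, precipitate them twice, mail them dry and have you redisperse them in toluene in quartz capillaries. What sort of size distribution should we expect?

We can, but you are asking about the reaction flask, and we would be measuring material that has been through several more steps. When a species is easily transformed, those steps can add variety that was never there. In mass spectrometry, for example, a surfactant bearing one sugar can seem to have a two-sugar companion, probably because loose sugar attaches in the ion source.

For you, the workup would be the ion source and bigger particles the companion. You could see a second population and wrongly decide that the synthesis makes several sizes.

With CdS, oleate-capped clusters can partly turn into ordinary quantum dots during purification. That is unexplained, and not every lab sees it, so for CdSe treat it as a possibility to check. Please record absorption on the crude mixture, after each precipitation and after drying. Growth at longer wavelengths would point to the workup. Also try a batch made with phenylacetate from the beginning, which is the preferred route to CdS powders. Temperature can switch CdS isomers even when dry, so control it during drying and transport. We'll hold it during scattering and repeat the absorption spectrum afterwards.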